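How much can be missing while performance stays normal? After a conditional gene deletion, mice can pass memory tasks although many neurons in the relevant brain region lack the receptor's currents. The remaining cells possibly suffice, and probably also mask their neighbours in RNA stains.

Likewise, *Mycobacterium marinum* with two deleted genes restored can grow almost normally in amoebae while one product, EsxA, remains undetectable on blots. Growth probably requires very little. In both cases, a fraction may support the whole outcome.

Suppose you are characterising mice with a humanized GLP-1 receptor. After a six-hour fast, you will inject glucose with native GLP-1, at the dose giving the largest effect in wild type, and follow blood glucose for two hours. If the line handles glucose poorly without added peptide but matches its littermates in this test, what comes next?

A maximal challenge leaves room for hidden loss, because partial activity can produce a full response. Glucose lowering, like task performance or bacterial growth, could wrongly acquit a weak receptor. Here you can remove the slack simply by giving less ligand.

Humanized MC4R mice show their deficit at about 40 pmol of intracerebroventricular α-MSH, but not at 200 pmol. Whether your receptor behaves similarly needs testing:

1. Titrate GLP-1 in wild-type littermates in three- to fivefold steps.
2. Give both genotypes vehicle, the lowest reliable dose and five times that dose.
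3. Test the genotype-by-dose interaction. Read a deficit at only the lower dose as reduced sensitivity.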